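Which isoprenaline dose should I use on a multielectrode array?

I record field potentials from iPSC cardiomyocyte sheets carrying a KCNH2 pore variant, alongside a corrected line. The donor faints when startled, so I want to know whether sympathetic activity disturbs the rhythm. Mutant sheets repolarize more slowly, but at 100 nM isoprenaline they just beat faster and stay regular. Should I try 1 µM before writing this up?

Run 1 µM as a comparison, but a negative at any dose leaves your question open. KCNH2 variants can make sympathetic neurons themselves hyperactive, and isoprenaline bypasses their firing, local release and co-transmitters. It can steady the same muscle that nerve activation destabilizes. You need neurons carrying the variant, which takes about twelve weeks.

1. Embed 250,000 iPSCs in 50 µL of 1 mg/mL collagen, in Neurobasal-A with B27, N2 and ascorbate.
2. Give 10 µM SB431542, 100 nM LDN193189, 3 µM CHIR99021 and 10 µM DAPT on days 0–5. Add 100 nM retinoic acid (days 3–10), 10 ng/mL BMP4 (3–15), 10 ng/mL FGF2 (10–15), 5 ng/mL TGFβ1 (10–28) and 2.5 µM DAPT (15–28). Confirm PHOX2B, TH and DBH.
3. Fuse day-40 organoids to four-week muscle (80% cardiomyocytes, 20% fibroblasts) for six weeks in equal parts neural and cardiac media. This schedule is for rings, so check that your sheets stay attached.
4. Prepare all-corrected, all-mutant and corrected-muscle/mutant-neuron cultures. The last isolates the neurons' contribution.
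5. Record baseline at the calcium concentration giving half-maximal contraction. Add 100 nM atropine to block the effects of cholinergic neurons, then 30 µM nicotine while recording.
6. Analyze the first 30 seconds, since the response can fade. Compare the standard deviation of interbeat intervals with baseline and between genotypes, checking traces for extra beats versus smooth acceleration.
7. Separately test 1 µM propranolol pretreatment, and 50 µM mexiletine before repeat nicotine. Neuronally triggered irregularity can resist propranolol. Mexiletine may suppress it, but affects both cell types and exceeds clinical levels here.

Verify coupling through propranolol-reversible acceleration in controls, and report nonresponders. Give nicotine to neuron-free mutant sheets to check direct effects, repeat it without mexiletine to check desensitization, and confirm afterdepolarizations by recording membrane voltage. The evidence covers few variants, so these controls matter for yours.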